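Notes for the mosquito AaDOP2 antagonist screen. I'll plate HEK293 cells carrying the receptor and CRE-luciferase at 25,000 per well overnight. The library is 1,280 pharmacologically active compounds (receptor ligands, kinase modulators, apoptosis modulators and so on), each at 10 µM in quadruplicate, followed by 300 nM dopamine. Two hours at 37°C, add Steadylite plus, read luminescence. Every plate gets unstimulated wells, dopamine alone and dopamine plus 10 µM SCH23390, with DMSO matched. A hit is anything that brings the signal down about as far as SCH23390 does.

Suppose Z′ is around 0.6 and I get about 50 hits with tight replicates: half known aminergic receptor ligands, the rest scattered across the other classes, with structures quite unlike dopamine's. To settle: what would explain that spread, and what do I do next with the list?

Let's imagine that many of these hits later prove not to touch AaDOP2, and work backwards. Our light depends on the receptor, Gs, adenylyl cyclase, PKA, CREB, transcription, translation and finally luciferase activity in surviving cells. Blocking any step looks like SCH23390. Our controls show that the assay responds to receptor blockade, but they never show where a library compound acts. Neither Z′ nor tight replicates helps, because downstream inhibition is perfectly reproducible.

How much of the list could that explain? We would need only about 25 of 1,280 compounds, or 2%, to account for the scattered half. That is very plausible at 10 µM in a library containing kinase and apoptosis modulators. Two hours limits outright killing, but the induced luciferase must be made during that window, so transcription, translation and kinase inhibitors can all flatten the signal. Direct luciferase inhibitors add to the count.

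Could the unfamiliar structures be real antagonists? Some could, since many aminergic antagonists look little like dopamine. A basic amine attached to a hydrophobic aromatic core is a better clue than resemblance to the agonist.

Our likeliest reading is that the aminergic half is rich in true antagonists, reflecting related binding pockets, while much of the rest suppresses the pathway or reporter. We should retest all 50 in CRE-luciferase cells lacking AaDOP2, stimulated with forskolin to a similar signal, using the same timing and a parallel viability assay. Compounds that suppress this signal at similar concentrations get set aside, and adding compound just before detection will identify direct luciferase inhibitors. We then confirm survivors by measuring dopamine-stimulated cAMP directly, look for rightward shifts of the dopamine curve, and compare potency at human D1. Until then, we call them inhibitors of the reporter response and make no claim of new antagonist scaffolds.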